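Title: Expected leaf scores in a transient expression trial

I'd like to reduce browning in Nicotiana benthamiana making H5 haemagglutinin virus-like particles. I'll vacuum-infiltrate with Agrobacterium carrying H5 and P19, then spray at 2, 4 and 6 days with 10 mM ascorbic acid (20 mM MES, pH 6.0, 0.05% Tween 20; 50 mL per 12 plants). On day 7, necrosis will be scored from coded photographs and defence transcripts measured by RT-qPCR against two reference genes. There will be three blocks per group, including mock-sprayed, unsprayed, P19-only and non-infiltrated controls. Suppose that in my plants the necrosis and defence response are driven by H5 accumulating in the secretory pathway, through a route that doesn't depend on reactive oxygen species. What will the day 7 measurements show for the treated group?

By the first spray on day 2, a leaf cell has largely received its T-DNA and is beginning to load its secretory pathway with H5. Ascorbate could ease symptoms by reducing that load, but it arrives too late to prevent most gene transfer, and a buffered 10 mM surface spray is unlikely to suppress translation appreciably. A reduction in H5 large enough to rescue the tissue is therefore improbable.

Each spray supplies about 4 mL, or 40 μmol, per plant. Some runs off, some oxidises as the droplets dry, and only part reaches cells that already contain millimolar ascorbate. The cell experiences three transient antioxidant pulses while H5 accumulates continuously. Under the stated assumption, removing reactive oxygen species does not interrupt the damaging signal.

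Ascorbate can also reduce quinones and delay brown pigment formation, potentially making dead tissue photograph better. That would require it to persist in the lesions, however. It is consumed in the process, the final spray precedes scoring by a day, and collapsed tissue remains visible. Any cosmetic effect should be small, especially if scoring includes collapse as well as colour.

On day 7, treated plants should show essentially the same necrosis and defence transcript levels as mock-sprayed H5 plants. Both should resemble unsprayed H5 plants, apart from minor wetting or surfactant effects, and exceed the P19-only and non-infiltrated controls. Individual redox-responsive transcripts may shift slightly, but meaningful protection is not expected.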